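The nCounter microRNA panel is meant to take a census of a sample's microRNAs. Its first human version can miss miR-124 even in neurons where it dominates, and nobody knows why. Every other share then swells. In any census with selective omissions, what looks commonest may simply be what got through.

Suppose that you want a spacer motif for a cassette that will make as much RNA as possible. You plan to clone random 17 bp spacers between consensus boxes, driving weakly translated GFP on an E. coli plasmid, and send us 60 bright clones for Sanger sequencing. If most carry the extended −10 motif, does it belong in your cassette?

Your colonies are the census, and the strongest promoters may be its miR-124. The resemblance is only one of pattern: a missed microRNA remains in the sample for another assay, whereas lost promoters aren't in your clones at all. Copying the commonest motif could cost you output.

Most variants of a near-optimal promoter can fail to form colonies, even when translation is weak. The remainder show a false upper limit and favour dampening motifs, which, beside consensus boxes, can include the extended −10. Please send several dozen clones each from your library, a promoterless control and a low-activity 15 bp spacer control, with colony counts from matched, replicated assemblies. Before adopting the motif, test it in an otherwise random library.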